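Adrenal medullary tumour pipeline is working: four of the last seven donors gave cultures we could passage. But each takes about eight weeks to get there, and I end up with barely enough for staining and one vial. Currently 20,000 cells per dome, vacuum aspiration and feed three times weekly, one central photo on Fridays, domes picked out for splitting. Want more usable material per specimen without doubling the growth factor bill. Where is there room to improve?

My best bet is that you're discarding organoids. In adult pheochromocytoma cultures they can emerge outside the dome from about two weeks, where your routine would miss them. How much this costs is uncertain, so look before your next feed.

1. Scan whole wells weekly, including the floor, since one central photo misses outside growth and losses.
2. Replace vacuum aspiration with pipetting from a clear spot, and check spent medium for loose clusters you can replate.
3. Stop picking domes. Keep the medium and rinse organoids off the floor using BSA-coated tips, then dissolve domes in their wells with cold recovery solution. Keep any large, dense cluster inside separate, as it may be a contracted web of cells.
4. Try twice-weekly feeds or half changes, provided the medium isn't yellowing. The savings can fund extra wells.
5. Compare 20,000 cells with 40,000 per dome, keeping small clusters intact, and judge by yield per cell seeded.

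Adopt the handling changes now, and test feeding and density within your next two donors. Eight weeks to first passage is normal. Embed one small pellet for all your staining, including synaptophysin to confirm that the extra material is chromaffin.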